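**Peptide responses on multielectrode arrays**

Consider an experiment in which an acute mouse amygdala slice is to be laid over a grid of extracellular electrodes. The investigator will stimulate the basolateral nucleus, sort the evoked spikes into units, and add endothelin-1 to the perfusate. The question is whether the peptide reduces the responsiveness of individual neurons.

Most investigators would first try tens of nanomolar to ensure penetration. Yet in patched pyramidal neurons of the male mouse basolateral amygdala, 1 nM suffices to extinguish evoked firing, while 200 pM merely reduces it. Nanomolar exposure may also contract vessels and impair stability. On an array, a displaced or injured neuron can resemble an inhibited one.

Take 200 pM as the starting point, and check its suitability by watching unit waveforms, tissue position and vessel width. Accept nanomolar silence as inhibition only when the slice stays stationary and the same units return, with normal waveforms, after stronger stimulation or washout.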